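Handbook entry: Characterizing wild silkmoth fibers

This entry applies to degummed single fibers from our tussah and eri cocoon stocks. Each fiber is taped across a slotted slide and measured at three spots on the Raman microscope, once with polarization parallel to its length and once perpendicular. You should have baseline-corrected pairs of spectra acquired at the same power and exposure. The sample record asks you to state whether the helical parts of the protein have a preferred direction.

Base your answer on several helical bands. Aligned α- and 3₁-helices can share a fiber, and their opposite amide I responses can cancel, imitating disorder.

1. Fit the two spectra simultaneously across 1150–1750 cm⁻¹ using Gaussian–Lorentzian peaks with shared positions, widths and shapes. Preserve relative intensities, because they carry the orientation information.
2. Model amide I with 1640 (coil), 1658 (helix), 1671 (β-sheet), 1684 and 1698 cm⁻¹ (turns), so that other structures are not counted as helix.
3. Give amide III about six components, including 1266 and 1241 cm⁻¹, and fit 1416 cm⁻¹ with its neighbors. This step matters most, because these helical bands can remain polarized when amide I cancels.
4. Convert heights to P = (I∥ − I⊥)/(I∥ + I⊥). Overlapping peaks can trade intensity, so estimate uncertainty from replicates and about 15 refits, shifting starting positions and widths by ±5 cm⁻¹ and heights by 10%.
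5. Check for scaling or fitting errors. Coil should lie near zero, and the β-sheet bands should have similar magnitudes, with amide I negative.
6. Vary the widths of the peaks beside 1266 cm⁻¹ to confirm that its polarization is not borrowed. Never decide from 1241 cm⁻¹ alone, which aligned sheets also make positive.
7. Record the verdict.
   - Near-zero helical amide I with clearly polarized 1266 and 1416 cm⁻¹ indicates oriented helices, probably of both types.
   - Opposite amide I and III signs identify the dominant type, assuming axial alignment. Ideal values are about +0.71 and −0.53 for α, and −0.73 and +0.89 for 3₁.
   - "Consistent with random" requires all helical bands to be near zero with small uncertainties.
   - Anything else is inconclusive.

Trust signs above magnitudes, since composition and alignment cannot be determined independently. Two polarizations assume symmetry about the axis and can miss some tilted arrangements. Evidence for cancellation is limited, so corroborate orientation by polarized infrared near 1265 cm⁻¹ and helix types by solid-state ¹³C NMR.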